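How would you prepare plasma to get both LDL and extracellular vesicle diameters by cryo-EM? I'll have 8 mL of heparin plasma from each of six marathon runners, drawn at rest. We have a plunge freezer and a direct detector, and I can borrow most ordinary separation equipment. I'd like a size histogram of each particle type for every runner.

Best answer: You want two targets of different sizes out of one crowded fluid. Imaging through a crowd superimposes it on the targets and hides the smaller ones, while removing the crowd by size can take those same targets with it. With plasma protein as the crowd, LDL loses both ways, and its histogram would rest on a few doubtful particles.

Ultrafiltration at 100 kDa leaves enough protein after washing to obscure LDL. Even good grids give you VLDL, occasional small vesicles and only putative LDL. Size exclusion on a 35 nm column removes that background but depletes LDL.

So split each sample. Run one part through the column, identify vesicles by their bilayers, and measure those. Use the other part for LDL, either by NMR or by piloting density ultracentrifugation before imaging. Report the two histograms separately, without comparing their counts.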